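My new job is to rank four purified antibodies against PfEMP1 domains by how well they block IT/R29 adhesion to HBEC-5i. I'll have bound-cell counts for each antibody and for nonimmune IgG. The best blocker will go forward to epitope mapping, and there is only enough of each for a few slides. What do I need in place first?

IT/R29, which rosettes, barely exceeds background in a one-hour trophozoite assay, so I'd be ranking noise. I can expect about eight times the signal by leaving unpurified rings undisturbed on the cells overnight, then letting unbound cells fall from the inverted slide into warm, bicarbonate-free RPMI for 30 minutes. Labs don't all see the same effect, so I'll pilot both starts without antibody, keeping them static, with a shared medium and wash and with positive and negative lines. If rings come out clearly ahead, I'll spend the antibodies on that format.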